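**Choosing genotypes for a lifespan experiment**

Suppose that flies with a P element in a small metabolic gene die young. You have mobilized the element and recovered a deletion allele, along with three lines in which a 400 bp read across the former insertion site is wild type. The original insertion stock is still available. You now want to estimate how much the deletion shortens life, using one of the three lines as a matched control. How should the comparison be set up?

Begin by validating the control, because your estimate depends on its gene being intact. An excision line with no transposon remnant can carry an insertion or deletion of a few bases 1–2 kb from the site. Your read cannot reach such a change, and an ordinary gel cannot resolve it. A damaged control could make the deletion seem harmless.

Extract DNA from homozygotes and amplify overlapping fragments covering at least 2 kb on each side, extended to include the promoter and whole transcript. A small gene needs about 5 kb. Sequence every fragment, whatever its size. Do the same for the parental insertion stock, background strain and deletion allele, since the genome assembly cannot distinguish new damage from inherited polymorphisms. Confirm any unique change by independent PCR.

Choose a control that matches the parental flanks throughout, then compare survival under identical conditions. Distant lesions are documented in very few alleles, and their frequency and reach are unknown, so report the interval you checked.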